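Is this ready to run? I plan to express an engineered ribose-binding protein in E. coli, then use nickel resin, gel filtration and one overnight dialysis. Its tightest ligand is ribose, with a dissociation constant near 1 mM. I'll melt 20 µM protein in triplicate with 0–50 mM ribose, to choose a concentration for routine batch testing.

Your zero comes from a source that contains the additive, and a control with its own supply isn't a true zero. Frog larvae given no food can still fill their guts, possibly with debris from the water. Binding proteins have a similar problem: they can show no shift with their true ligand until exhaustively dialysed, probably because they keep host ligand.

Keeping it requires tight binding, however, so that escaping molecules are recaptured. With a dissociation constant of 1 mM and only 20 µM protein, about 98% of any ribose is free to leave. Gel filtration and dialysis will clear it.

Go ahead with the preparation as written. Subtract the no-ribose melting temperature from each value, and choose the lowest concentration that gives a clear, reproducible shift.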